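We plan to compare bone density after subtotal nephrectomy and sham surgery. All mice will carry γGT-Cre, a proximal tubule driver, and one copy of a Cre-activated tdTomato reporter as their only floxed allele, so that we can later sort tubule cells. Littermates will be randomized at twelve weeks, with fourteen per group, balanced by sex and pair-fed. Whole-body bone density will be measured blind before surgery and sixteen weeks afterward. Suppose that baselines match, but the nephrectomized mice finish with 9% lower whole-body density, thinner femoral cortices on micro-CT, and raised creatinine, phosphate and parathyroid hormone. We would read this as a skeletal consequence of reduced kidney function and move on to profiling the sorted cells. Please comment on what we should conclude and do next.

I am treating these mice as ordinary animals that happen to have red tubules, and nothing here measures whether the labelling is inert. If it were not, how could it produce this result?

Cre can stress cells, and a transgene can disrupt its insertion site. Proximal tubules handle phosphate and activate vitamin D, so a hidden tubular defect could reach bone. It might even stay silent until nephrectomy forced the remnant to work harder, in which case matching baselines would not expose it.

However, both groups carry the same driver and reporter, and surgery is randomized among littermates. A constant transgene effect cannot explain their difference. An interaction could enlarge it, but would most plausibly do so by worsening kidney function, which is the proposed cause anyway. Nor is there a floxed functional gene for stray Cre activity to delete in bone. Recombination only switches on the reporter. I see at most a limit on generalizing the exact 9% to other strains.

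Could the density reading mislead me instead? Whole-body measurements are sensitive to size and soft tissue, and uraemic mice can lose weight. Pair-feeding removes much of the nutritional explanation, though it cannot guarantee equal weight. More persuasively, micro-CT independently shows thinner cortices, so a soft tissue artefact will not do. Surgical recovery also seems a weak explanation sixteen weeks later, with sham controls and continuing biochemical disease.

Raised creatinine, phosphate and parathyroid hormone fit together, and cortical loss is what I would expect from sustained secondary hyperparathyroidism. That account explains everything without an additional hidden defect. It does not establish that parathyroid hormone is the sole mediator, or that a tubule-derived signal is responsible, but the proposed conclusion claims neither.

I am quite confident in reading the lower density and thinner cortices as skeletal consequences of reduced kidney function. I would add no further control group and would proceed to profiling the sorted cells from both arms as planned.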